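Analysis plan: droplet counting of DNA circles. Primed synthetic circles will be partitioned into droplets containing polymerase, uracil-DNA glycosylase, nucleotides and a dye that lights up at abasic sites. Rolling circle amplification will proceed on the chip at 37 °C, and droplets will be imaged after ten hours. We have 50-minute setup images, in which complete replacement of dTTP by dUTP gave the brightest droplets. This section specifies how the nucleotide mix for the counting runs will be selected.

Mixes will be ranked on their brightness at ten hours, and the setup images will play no part in the choice. In this chemistry, uracil-rich reactions tend to lead for roughly 100 minutes, while those below about 2% dUTP finish brighter. Selecting at 50 minutes could therefore set the fraction at least 25-fold too high. Quenching and duplex destabilization by crowded dyes are the likely causes, although this is unproven.

1. We will define f = dUTP/(dUTP + dTTP) and prepare emulsions at 0, 0.5, 1, 2, 10 and 100%, with 1% as the provisional choice. The sum of dUTP and dTTP will stay at 1 mM. Every mix will contain 1 mM of each other nucleotide, 50 µM dye and 20 U/mL glycosylase.

2. Potential labeling sites will be estimated as f times the dUTP plus dTTP consumed in an occupied droplet. At complete consumption, sites exceed the dye supply above 5%. This calculation will guide interpretation but will not exclude any condition.

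3. Each emulsion will be imaged throughout the ten hours with identical settings. At every time point, we will subtract the intensity of the dUTP-free emulsion from that of occupied droplets. The corrected final intensity is the deciding measure.

4. Time courses will be inspected for high fractions that flatten while low fractions keep climbing. Close agreement among droplets in early frames will not justify stopping, because it says nothing about a later crossing.

5. If 0.5% ranks first, we will add 0.25 and 0.1%. The winner and its neighbors will then be repeated in independently prepared emulsions.

The evidence for the reversal is narrow, so the crossing time and the size of the benefit will be taken from our own curves. Any change of template, enzyme, dye or nucleotide concentration will trigger a new titration.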